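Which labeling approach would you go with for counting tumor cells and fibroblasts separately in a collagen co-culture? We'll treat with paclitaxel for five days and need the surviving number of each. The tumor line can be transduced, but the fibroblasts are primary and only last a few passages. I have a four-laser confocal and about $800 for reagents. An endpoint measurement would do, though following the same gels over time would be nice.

I'd give the tumor line a nuclear fluorescent protein and count fibroblasts as the unlabeled cells. That spares your primaries and lets you follow the tumor cells live.

1. Transduce with H2B-GFP lentivirus, then select or sort a uniformly positive pool, since negative tumor cells will be scored as fibroblasts. Plasmid and stains should fit your budget if you can package virus locally, while ready-made particles could take most of it.
2. Cast thin gels in glass-bottom plates, including each cell type alone, with and without paclitaxel, to measure misclassification. Image GFP daily.
3. On day five, add Hoechst 33342 at 5 µg/mL and DRAQ7 at 3 µM for about an hour, with 2 µM calcein red-orange AM for the last 30 minutes to outline cell bodies. Image unfixed at 20× with 2 to 3 µm steps. Stain spare gels at dosing for a baseline.
4. Segment in 3D, exclude DRAQ7-positive and apoptotic cells, and classify the rest by GFP. Paclitaxel causes multinucleation, so group nuclear fragments within one calcein body as one cell, and tally any bodies without a visible nucleus separately. Fibroblasts contract collagen, so report cells per whole gel.

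If over a few percent of tumor cells lack GFP, or transduction costs too much, fix and stain for pan-cytokeratin, provided your line expresses it. To follow fibroblasts live too, preload them with 1 µM CellTrace Far Red, which usually lasts five days in slowly dividing cells, and replace DRAQ7 with propidium iodide. That takes the calcein's channel, so use transmitted light for outlines instead.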